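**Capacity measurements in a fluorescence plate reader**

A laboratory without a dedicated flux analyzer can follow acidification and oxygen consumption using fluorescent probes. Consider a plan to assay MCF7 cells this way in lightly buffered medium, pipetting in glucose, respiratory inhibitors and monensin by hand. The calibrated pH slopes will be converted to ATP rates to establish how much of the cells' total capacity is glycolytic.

A pH probe reports acid regardless of origin, whichever instrument reads it. In flux assays using these drugs, MCF7 cells fed only glutamine or pyruvate can yield about a sixth of the glucose-fed glycolytic capacity after the customary corrections. A plate reader protocol uses the same conversion and needs its own measurement of this floor.

Prepare cell-free blanks and two sets of cells. After 25 minutes without fuel, give one set 10 mM glucose and the other 2 mM glutamine. Add 1 µM rotenone and 1 µM myxothiazol throughout, followed by 100 µM monensin. Judge the final slopes, as a flat starting trace does not exclude a floor.

Glutamine slopes that match blanks permit the standard calculation, provided the cells remain attached and glucose wells respond. Clearly steeper slopes should be converted to apparent capacity and reported. State glycolytic capacity, total capacity and their ratio with and without that amount. The pair indicates possible overstatement, though the lower figure is not known to be more accurate.

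Where the two lead to different conclusions, assay lactate in both sets over the interval used for the slopes. Accept values near one lactate per proton, and deduct any clear acid surplus from the affected wells.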